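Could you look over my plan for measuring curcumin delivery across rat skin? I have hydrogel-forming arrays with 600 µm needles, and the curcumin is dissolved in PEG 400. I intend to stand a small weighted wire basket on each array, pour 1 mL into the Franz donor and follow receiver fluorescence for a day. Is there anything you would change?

Replace the basket. It can let needles lift before they absorb water from the skin, leaving some cells with no delivery. Surround the array with a 0.5 mm spacer ring for swelling room and press it in for 30 seconds. Lay a stiff, open steel grid across both, and clamp it into the cell beneath the donor chamber. Then pour in your curcumin and seal. That spacer thickness is only a lightly tested starting point, so run a pilot and check that the needles end up swollen and still in the skin.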